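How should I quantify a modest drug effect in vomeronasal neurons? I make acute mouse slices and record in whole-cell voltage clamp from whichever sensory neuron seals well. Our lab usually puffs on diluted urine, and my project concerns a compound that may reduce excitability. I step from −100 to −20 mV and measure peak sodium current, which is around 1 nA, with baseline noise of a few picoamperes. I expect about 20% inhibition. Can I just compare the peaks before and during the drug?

Divide each cell's peak in the drug by its own control peak, and report block as 1 − I(drug)/I(control). Your planned comparison is sound.

Partial block becomes hard to measure in these neurons when the signal is the sensory current evoked by diluted urine. That current is only a few picoamperes at −70 mV, so a fifth of it disappears into the noise. The remedy there is to screen for apical neurons that respond to 10 nM estradiol disulfate (E1050), which can give around 500 pA.

You, however, are opening sodium channels with a voltage step. A 20% reduction of 1 nA is 200 pA, far above your noise, and searching for rare steroid responders would gain you nothing.

Repeat the step in vehicle until the peak is stable, apply the compound, and confirm recovery on washout. Subtract leak and capacitive currents, and compensate and monitor series resistance, since a drift in access can mimic block of a fast current. Then average the fractional block across cells.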